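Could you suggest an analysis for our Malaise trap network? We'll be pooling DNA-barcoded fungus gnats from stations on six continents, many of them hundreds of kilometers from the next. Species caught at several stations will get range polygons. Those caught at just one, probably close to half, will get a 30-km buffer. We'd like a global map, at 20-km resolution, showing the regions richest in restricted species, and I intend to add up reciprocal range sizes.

Change the weight to 1/(A + c), where A is range area, and try c = 60,000 km² first. With simple reciprocals, a gnat from one trap counts about 175 times as much per cell as one spread over 500,000 km². Given how many you'll have, expect small islands of high scores centered on your stations. The constant brings that ratio down to about nine.

Here is how I'd proceed:

1. Calculate cell totals for c = 0, 15,000, 60,000 and 120,000 km², since the suggested value hasn't been validated for a network like yours.
2. Put each surface in an equal-area projection and mark the top tenth of land.
3. Plot your stations, record density and independently known endemic areas on top.
4. Look at the isolated peaks. Those ringed by well-sampled sites lacking the same gnats argue for little damping, while those at lone traps in unsampled country are the ones to fade.
5. Adopt a constant that subdues the lone-trap peaks and still shows the known compact centers, and use it for your main map.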